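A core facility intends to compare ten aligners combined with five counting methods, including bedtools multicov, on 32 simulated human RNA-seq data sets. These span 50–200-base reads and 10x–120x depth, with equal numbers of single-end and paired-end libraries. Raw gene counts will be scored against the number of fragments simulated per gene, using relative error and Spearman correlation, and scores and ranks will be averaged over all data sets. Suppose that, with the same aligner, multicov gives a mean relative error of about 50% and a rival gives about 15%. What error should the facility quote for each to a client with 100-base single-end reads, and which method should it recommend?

The pooled errors only apply to this client if each method behaves similarly on both library types. However, bedtools multicov counts individual alignments, whereas your truth is in fragments. A single-end fragment contributes one read, but a paired-end fragment usually contributes two to the same gene. Paired-end counts will therefore be nearly doubled, giving close to 100% relative error. Spearman correlation will barely register this, because uniform doubling preserves ranks.

That is large enough to explain almost all of multicov's average. Half the data sets are paired-end, so if their error is roughly 90–100%, a mean of 50% leaves roughly 0–10% for the single-end half. A rival that counts fragments correctly has no such doubling, and its single-end error may well be near its 15% average, although the pooled figure cannot establish that.

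I would not quote 50% against 15%, or recommend the rival on that basis. For this client, multicov is the likelier winner, with a rough error of 10% or less against about 15%. Before committing, rescore the single-end data sets alone, at the read length and depth closest to the client's, and quote those values. Report paired-end performance separately.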